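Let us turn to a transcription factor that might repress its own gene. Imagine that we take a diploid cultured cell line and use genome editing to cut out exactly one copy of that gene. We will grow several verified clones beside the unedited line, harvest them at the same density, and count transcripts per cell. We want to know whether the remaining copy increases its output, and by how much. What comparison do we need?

Those of you who work on flies may be reaching for a reciprocal cross, and in embryos that is a good instinct. When you remove one copy of snail with a balanced multigene deficiency, the one-copy to two-copy ratio comes out about 0.25 higher if the mother supplies it. Her genotype is the likeliest reason. There you would cross both ways, report any disagreement, and lean for the time being on deficiency fathers with matched control mothers.

But look at how our cells lose their copy. We cut it out in the dish. No parent transmits the deletion, and edited and unedited cells descend from the same line, so there is no direction to reverse.

The ordinary calculation is the right one. Divide the mean count in the edited clones by the mean in the unedited line, and call that R. One half means no compensation. Anything reliably higher is consistent with self-repression, and 2R − 1 gives the fraction recovered. We will go ahead with that single comparison.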